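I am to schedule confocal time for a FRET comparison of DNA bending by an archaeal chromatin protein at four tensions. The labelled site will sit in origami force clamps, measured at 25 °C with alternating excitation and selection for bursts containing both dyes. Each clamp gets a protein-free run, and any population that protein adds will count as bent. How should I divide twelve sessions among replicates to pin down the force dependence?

Bleached acceptors would be the usual worry, but selecting for both dyes should keep those molecules out of the unbent peak.

What I would be replicating, though, is a comparison in which the added ingredient meets two things, the specimen and its holder. Any signal that needs ingredient and holder together is missing from the blank, so it gets credited to the specimen. Repeats only make that mistake more precise.

My holder is the origami. With TATA-binding protein, such clamps can show extra density near E = 0.4–0.5 that free DNA lacks. Its cause is unknown, and it survives burst selection. For my protein this is only a suspicion, but if a tenth of events were background, a true bent fraction of 15% would read as about 24%. High fractions would shift less, so I would underestimate the effect of tension.

The first three sessions therefore go to the same labelled sequence as a free duplex, a clamp with its spring cut for zero force, and the four tensions, all with and without protein, using matched buffer, concentrations and selection. If middle density is absent from the duplex but steady across the clamps, I'll fit it with a Gaussian of fixed area, chosen from normalised histograms with well-separated outer peaks. If it appears on the duplex or tracks force, I must investigate it instead. The other nine sessions can then be three replicates of three sessions each, with any established background left out of the fraction: bent area divided by bent plus unbent.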